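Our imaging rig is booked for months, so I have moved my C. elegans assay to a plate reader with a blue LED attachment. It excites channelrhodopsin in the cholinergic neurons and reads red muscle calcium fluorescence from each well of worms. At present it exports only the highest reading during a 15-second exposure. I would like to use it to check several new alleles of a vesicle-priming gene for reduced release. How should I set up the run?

Export the full time course and extend the exposure to about two minutes. Whatever the detector, badly impaired priming can give a wild-type maximum, probably because muscle excitability compensates. The weakness shows as the signal fades early. Remove the baseline and LED offset, divide each trace by its own peak, and average the last 30 seconds. Affected alleles should score below wild type. That window is an untested starting point, so tune it on your reader with wild type and a known priming mutant, fix it, and verify it on fresh wells.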